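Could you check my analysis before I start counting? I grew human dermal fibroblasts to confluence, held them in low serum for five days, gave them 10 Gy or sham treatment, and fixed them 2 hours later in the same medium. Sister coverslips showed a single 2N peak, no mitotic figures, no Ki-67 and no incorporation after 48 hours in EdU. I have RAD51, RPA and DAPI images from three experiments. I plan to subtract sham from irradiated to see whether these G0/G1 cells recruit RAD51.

The usual approach is to score G0/G1 nuclei and subtract the sham, and its weakness is that it identifies phase only at fixation. In a growing culture, cells hit in G2 or mitosis can divide and bring their damage into the G1 count. That calls for a parallel culture with mitosis blocked from before irradiation until fixation.

Your sister coverslips, however, verify that the culture is not dividing, and you did nothing to restimulate it. There is no G2/M population to supply damaged daughters, so go ahead as planned without a block.

Fix one focus threshold, code the images, and score about 200 nuclei per condition in each experiment. Subtract each sham's positive fraction from its irradiated partner, then report the three differences with their mean and spread. Where foci merge, also report total focus area multiplied by mean focus intensity per nucleus. Check RPA for the resected DNA that RAD51 requires.

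A reproducible increase would support recruitment in these resting cells. It would not demonstrate completed recombination or establish what cycling G1 cells do.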